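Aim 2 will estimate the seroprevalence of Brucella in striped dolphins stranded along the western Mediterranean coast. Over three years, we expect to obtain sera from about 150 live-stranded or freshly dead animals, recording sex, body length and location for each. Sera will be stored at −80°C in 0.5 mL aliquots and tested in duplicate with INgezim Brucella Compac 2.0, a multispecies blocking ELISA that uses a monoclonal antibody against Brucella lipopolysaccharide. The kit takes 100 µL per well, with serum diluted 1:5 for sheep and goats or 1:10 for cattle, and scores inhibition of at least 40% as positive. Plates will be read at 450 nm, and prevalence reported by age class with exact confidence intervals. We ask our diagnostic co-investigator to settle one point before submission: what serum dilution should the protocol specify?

A blocking ELISA needs no conjugate against dolphin antibodies, and Brucella ceti carries smooth lipopolysaccharide, so I expect the format to work. Volume doesn't constrain me either, since duplicates take 40 µL at 1:5 or 20 µL at 1:10 from a 500 µL aliquot.

I'm tempted to choose 1:5 for sensitivity. But more serum also means more nonspecific blocking, a risk with hemolyzed or lipemic samples from stranded animals. Choosing 1:10 reduces that risk while possibly missing weak responders. The kit already needs different dilutions among ruminants, so I can't settle this from the dolphin's kinship with cattle.

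Would a twofold difference matter? If I assume simple saturable blocking, a serum giving 57% inhibition at 1:5 gives about 40% at 1:10, so animals between 40% and 57% would change status. With 150 animals, my 95% interval is at most about eight percentage points either way. Just twelve animals in that band would shift prevalence by as much, and exact intervals wouldn't reflect that bias. If dolphin sera are all strongly positive or clearly negative, the choice is harmless, but nothing here establishes that. My calculation also omits background inhibition, which could put the best dilution beyond either kit option.

Finding out is cheap. Twenty reference sera at five dilutions in duplicate need 200 wells, or three plates with controls, and about 100 µL of each serum. Obtaining them is the harder part, but we have three years and the study samples can wait frozen.

I would therefore specify that the dilution will be set by a preliminary twofold titration from 1:5 to 1:80. It should use about ten sera from dolphins confirmed infected by culture or PCR, and ten from dolphins negative by both tissue testing and independent serology. We adopt the dilution that best separates the groups around the 40% cutoff and fix it before testing the survey samples. I'm confident this is warranted, although it may well confirm one of the kit's dilutions.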